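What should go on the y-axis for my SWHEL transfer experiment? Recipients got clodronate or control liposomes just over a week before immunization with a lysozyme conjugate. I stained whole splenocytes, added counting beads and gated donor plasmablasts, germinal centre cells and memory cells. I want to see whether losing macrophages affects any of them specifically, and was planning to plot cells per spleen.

Graph total B cells per spleen first. Clodronate may deplete them heavily even after that delay, and your planned axis would make general loss resemble poor priming throughout. If they dropped, show that separately and put 100 × subset events ÷ that spleen's B cell events on your main axis.

Experience differs across labs, so confirm that unimmunized recipients have similar donor frequencies under both treatments. If donor numbers instead hold steady while host cells disappear, dividing would flatter the clodronate group, and cells per spleen is the better choice.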